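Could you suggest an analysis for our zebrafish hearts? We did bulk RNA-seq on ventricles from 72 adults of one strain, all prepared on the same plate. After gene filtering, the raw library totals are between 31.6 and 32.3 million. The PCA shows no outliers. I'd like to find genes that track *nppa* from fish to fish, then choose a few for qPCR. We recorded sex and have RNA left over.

Apply ordinary global scaling and correlate the log values directly. Your library totals make that a sound choice.

I looked at those totals because many genes' counts do not rise in proportion to library size. A gene with log-log slope b retains slope b−1 after scaling. When library sizes differ substantially, two genes with matching leftover trends can look strongly linked, while opposing trends can bury a real relationship. One plate and a tidy PCA would not exclude this. In that situation I would test every normalized gene against log library size and correct gene by gene if dependence appeared.

Your largest library exceeds your smallest by only about 2%, so there is practically no size variation for such trends to act on. Here is how I would proceed.

1. Keep your filtered gene set, and make sure *nppa* is well expressed across the fish.
2. Calculate TMM factors and convert to log2 counts per million with a small prior count. You do not need to add a library-size covariate or run RUV-III.
3. Calculate each gene's Spearman correlation with *nppa*. Adjust the p-values by the Benjamini–Hochberg procedure, using a false discovery rate of 5%.
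4. Rank the passing genes by strength of correlation, keeping both signs. Bootstrap over fish to obtain confidence intervals, since neighbouring ranks will be uncertain.
5. Plot each leading candidate against *nppa*, coloured by sex. Check that the relationship is not just a difference between males and females.
6. Examine markers for blood, atrium and other cell populations. Differences in dissection can make genes move together because they come from the same cells.
7. Measure your shortlist by qPCR on the remaining RNA, using validated reference genes.

Report the results as co-expression across ventricles. Showing that one gene regulates another would take a separate experiment.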